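Between an event and its measurement lies a chain of steps, and an experimental treatment can tug on any of them. Apply an electric field to a liquid crystal, and its scattered laser light changes as the molecules swivel. But the field also alters how the material bends light, shifting the microscope's focus and exaggerating differences between depths.

Or remove two gene-activating helpers, CBP and p300, to ask whether an introduced protein needs them to bind chromosomes. The cells may make more of that protein, possibly disguising weaker binding, so its production must be tuned separately in each group. In both experiments, identical settings fail to guarantee an identical measuring process.

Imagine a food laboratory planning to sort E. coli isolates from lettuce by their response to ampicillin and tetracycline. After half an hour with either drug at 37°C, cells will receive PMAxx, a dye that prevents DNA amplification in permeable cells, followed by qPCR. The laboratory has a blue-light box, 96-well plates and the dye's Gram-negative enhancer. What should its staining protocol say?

The vulnerable link here is the dye's passage into the cell. As with focus or protein production, each treatment may affect it differently. If a drug makes survivors permeable, resistant isolates will be filed as susceptible. The spectroscopist can correct matters using a reference peak in the same spectrum, but this assay has no such internal yardstick. It needs the geneticist's remedy of tuning each condition.

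The particulars come from only a few strains. Enhancer can wipe out the signal from resistant E. coli after ampicillin, unnoticed by drug-free live and heat-killed controls. After tetracycline, it is needed to tell susceptible from resistant cells. The protocol should provisionally specify 25 µM PMAxx alone for ampicillin and add 1× enhancer for tetracycline. Confirm each choice by staining drug-exposed resistant and susceptible strains both ways: the resistant strain should resemble live cells, and the susceptible one should amplify later. Repeat those exposed controls in each run, and record "indeterminate" if either fails.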